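Anyone studying narcoleptic mice might assume that animals infused with plain vehicle will go on having frequent attacks. Yet brainstem cannulation and infusion can remove nearly all of them, possibly through stress, leaving a drug almost nothing to suppress. Any control procedure can exhaust a readout in this way.

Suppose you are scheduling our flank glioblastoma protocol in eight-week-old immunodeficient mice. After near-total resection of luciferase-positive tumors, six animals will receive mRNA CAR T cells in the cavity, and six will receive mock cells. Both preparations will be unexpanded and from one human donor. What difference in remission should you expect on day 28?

The reference arm undergoes nearly the whole treatment, and the more that accomplishes, the less the final ingredient can add. Read mock injection for vehicle infusion, and persisting tumors for attacks: even an effective CAR may show no advantage.

Expect roughly 80–100% remission from unexpanded mock cells alone. This is a provisional figure, and alloreactivity is only one possible explanation. Set up the experiment as follows.

1. Consider expanding cells for about five days, which cuts control remission to around half.
2. Pilot each donor for the onset of mock regression. It is about day 8 with two expanded doses, and needs verifying otherwise.
3. Include saline and irrelevant-CAR arms.
4. Image after resection and every two days through day 8.
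5. Prespecify change in log bioluminescence during days 2–8, relative to mock cells, as the primary endpoint, with late remission secondary.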